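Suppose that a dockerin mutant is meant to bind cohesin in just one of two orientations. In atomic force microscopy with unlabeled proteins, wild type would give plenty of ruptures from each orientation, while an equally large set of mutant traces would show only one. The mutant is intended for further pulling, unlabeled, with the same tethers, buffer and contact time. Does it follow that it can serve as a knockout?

An orientation's expected count is N × p × d, where N is the number of complexes sampled, p is its share, and d is the chance of recognizing it. Wild type shows that d is substantial, so a zero count at large N puts p near zero.

That inference misleads when p belongs to a dye-labeled protein and is carried over to an unlabeled one, since a label can suppress an orientation. Here neither the test nor the application involves dye, and their conditions match, so p carries over. Use the mutant as a knockout under those conditions.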